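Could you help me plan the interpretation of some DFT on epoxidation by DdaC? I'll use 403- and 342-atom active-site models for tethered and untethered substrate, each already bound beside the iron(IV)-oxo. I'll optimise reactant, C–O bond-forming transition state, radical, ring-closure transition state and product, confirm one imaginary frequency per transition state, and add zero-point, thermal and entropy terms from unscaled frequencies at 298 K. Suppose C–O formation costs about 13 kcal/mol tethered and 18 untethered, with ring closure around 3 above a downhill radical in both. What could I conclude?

The first thing to weigh is whether the thermal and entropy terms could be deciding the outcome, since soft modes in large clusters make them imprecise. Both substrates start already bound, so neither barrier includes the large entropy cost of bringing two molecules together. Most vibrational contributions cancel between reactant and transition state, typically leaving roughly 1–3 kcal/mol, probably in the same direction for both models. That is far short of the 10–15 kcal/mol separating the two steps, and unlikely to erase the 5 between substrates.

At 298 K, each 1.4 kcal/mol is worth about a factor of ten in rate, so your difference corresponds to a few thousandfold, best treated as a rough magnitude. The 3 kcal/mol closure barrier implies a very short-lived radical.

You could conclude that your models support stepwise epoxidation, with the first C–O bond formation rate-determining from the bound iron(IV)-oxo complex and rapid ring closure following in both cases. The tethered substrate is predicted to react substantially faster.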